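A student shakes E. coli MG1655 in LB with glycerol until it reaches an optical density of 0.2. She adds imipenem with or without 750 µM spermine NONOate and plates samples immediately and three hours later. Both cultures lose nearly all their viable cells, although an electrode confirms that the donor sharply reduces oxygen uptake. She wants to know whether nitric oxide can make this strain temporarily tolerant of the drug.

Begin with what the plates measure. Survival is S = final CFU / initial CFU. With an average net death rate k over time t, S = exp(−kt). Protection is therefore

P = log10(S_both / S_drug) = (k_drug − k_both)t / 2.303.

Suppose k depends on proton motive force (PMF). Then P stays near zero unless NO lowers PMF substantially. NO inhibits terminal oxidases, which explains the electrode reading, but cells in LB appear to support PMF through fermentation or alternative acceptors. Thus P can be near zero in a strain fully capable of tolerance. The design follows from this.

1. The decisive change is to withdraw that support while holding the dose fixed. Grow and treat cells in minimal salts with 0.4% glucose as well as LB, at equal density and aeration.

2. P can be large only if k_drug is large, so use exponential cells and verify strong killing in each medium. Run untreated, donor, imipenem and combined arms.

3. Lowering PMF directly should raise P, so include roughly 50 µM CCCP with and without imipenem. Keep this uncoupler and the donor individually nonlethal. Bactericidal NO breaks the argument and can enhance killing.

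4. Oxygen uptake does not give PMF, so probe the membrane after about 15 minutes of NO. Use 1 µM DiSC3(5), supplying amino acids in the buffer for LB cells and glucose for minimal cells. Scale the fluorescence increase between each medium's untreated and depolarized references, since modest depolarization may barely change P.

5. Compare outcomes, stating the medium. A larger shift and larger P in glucose indicate medium-dependent tolerance. Protection solely by CCCP points toward dose, donor decay or detoxification. Killing despite strong, sustained depolarization counts against the premise.

That premise remains provisional. Replication is sparse, the membrane comparison rests on Salmonella, and the dye omits the pH gradient. Growth arrest and unequal NO exposure remain possible explanations, so collect growth curves too.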